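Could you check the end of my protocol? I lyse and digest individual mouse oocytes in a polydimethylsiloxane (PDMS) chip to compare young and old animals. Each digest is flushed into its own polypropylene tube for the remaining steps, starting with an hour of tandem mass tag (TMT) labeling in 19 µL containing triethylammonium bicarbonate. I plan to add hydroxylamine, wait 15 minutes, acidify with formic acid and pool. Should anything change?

Your plan is fine. The quencher needs changing when hydroxylamine and then formic acid are added inside PDMS, where they can cause bubbling and channel darkening. In that setting, you would use Tris for about an hour. Your digests move into polypropylene before labeling, so neither addition touches the chip, and the standard quench is appropriate.

Add 1 µL of 5% hydroxylamine to each 19 µL reaction, giving 0.25%. Mix, spin down and leave for 15 minutes at room temperature. A tube mixes in seconds, so you need no allowance for the slow mixing of a chip. Keep the samples separate until this incubation ends, because active tag from one oocyte could otherwise label peptides from another.

Then acidify as usual. For 5% formic acid, add 20 µL of a 10% stock. Pool the tubes and desalt on C18. Before comparing ages, search the spectra with TMT as a variable modification and check what fraction of matches is fully labeled, as you would for any batch.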